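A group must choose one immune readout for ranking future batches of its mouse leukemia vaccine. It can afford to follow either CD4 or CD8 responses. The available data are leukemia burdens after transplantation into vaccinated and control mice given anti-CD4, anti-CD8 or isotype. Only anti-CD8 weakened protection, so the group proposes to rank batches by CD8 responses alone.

The choice depends on what generates those burdens. Let U be mean log burden in isotype controls, P be vaccine protection and C be the portion requiring CD4 cells. Vaccinated isotype recipients then average U − P.

Suppose anti-CD4 also suppresses the leukemia directly, by K0 in controls and K1 in vaccinated mice. Ignoring other host effects, the depleted groups average U − K0 and U − P + C − K1. Their difference is P − C + K1 − K0. Subtracting this from P gives an apparent contribution of C − (K1 − K0).

Direct killing changes the burden that immunity faces, so K1 need not equal K0. A real contribution can therefore vanish. The size of this bias is unknown, and arithmetic cannot reliably remove it.

Consequently, stain the challenge stock and leukemia from untreated mice with the depleting clones, whatever its lineage, excluding host lymphocytes. If both are negative, use the subtraction. If either is positive, repeat with target knockout leukemia, verifying preserved growth and protection and no direct antibody effect. Choose the readout only then, treating the CD4 role as undetermined meanwhile.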